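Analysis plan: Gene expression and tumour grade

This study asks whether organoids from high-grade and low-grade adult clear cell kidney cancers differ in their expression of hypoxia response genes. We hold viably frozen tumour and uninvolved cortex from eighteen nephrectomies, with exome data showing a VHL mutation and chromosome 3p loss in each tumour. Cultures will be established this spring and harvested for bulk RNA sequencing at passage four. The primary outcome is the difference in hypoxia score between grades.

The comparison depends chiefly on culture purity. Normal epithelium has intact VHL, so its expansion in a standard rich medium would lower the hypoxia score and could mimic or mask a grade effect.

Derivation medium will therefore retain EGF at 50 ng/mL and exclude A83-01 and R-spondin1, which benefit normal kidney but are generally dispensable for the cancer. Exomes will not guide this choice, as they would misleadingly suggest that VHL-deficient cells supply enough EGFR ligand themselves.

Beforehand, several tumour and cortex pairs will be plated at equal density in rich medium and with each factor withdrawn singly. For every sample, we will calculate the day 14 organoid count without the factor divided by the count in rich medium. Factors will be removed where tumour ratios remain near one and morphology holds, with priority where cortex ratios decline. The resulting recipe must sustain several passages.

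Because separate cultures cannot establish protection within a mixture, histology, 3p loss and VHL allele fraction will be checked at harvest. Only lines that retain their tumour's features will enter the grade comparison.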